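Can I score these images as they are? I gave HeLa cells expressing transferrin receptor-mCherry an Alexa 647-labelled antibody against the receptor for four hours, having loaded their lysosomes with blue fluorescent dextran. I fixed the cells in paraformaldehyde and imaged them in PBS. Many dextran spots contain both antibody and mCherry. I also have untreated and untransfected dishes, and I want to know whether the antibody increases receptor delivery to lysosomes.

**Best answer:** The usual approach is to measure the tag inside dextran spots, and its flaw is that acid can hide GFP, possibly even after fixation. With GFP, you would permeabilize at neutral pH before trusting a dark lysosome. Your tag is mCherry, which tolerates lysosomal acidity, so go ahead with these images.

Outline the dextran spots, subtract background, and compare mCherry between treated and untreated cells at identical settings, checking autofluorescence in the untransfected dish. An increase supports antibody-driven delivery, although the receptor attached to the tag may no longer be intact.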